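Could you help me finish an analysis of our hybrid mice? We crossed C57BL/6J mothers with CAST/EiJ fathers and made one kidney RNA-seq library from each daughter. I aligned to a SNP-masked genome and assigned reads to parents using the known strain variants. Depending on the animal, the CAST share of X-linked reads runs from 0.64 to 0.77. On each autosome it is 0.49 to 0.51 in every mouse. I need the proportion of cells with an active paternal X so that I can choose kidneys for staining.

You can take the CAST share on the X as your estimate.

I would hesitate if the autosomes leaned toward one set of alleles as well, as they might when RNA from another animal gets into a tube. The X would then reflect the makeup of the library as well as inactivation. That is why an unphased sample is rejected when either of two autosomes of similar length to the X has a folded ratio of at least 0.60. In your mice, both parents contribute equally on every autosome, so that problem is absent.

1. Leave out pseudoautosomal genes and known escape genes. Leave out Xist too, because it is transcribed from the inactive X.
2. For each well-covered gene, calculate CAST reads divided by the sum of CAST and C57BL/6J reads.
3. Take the median across genes, which limits the influence of individual genes with strain differences in expression.
4. Rank the kidneys by that median.

A median of 0.70 means that roughly seven in ten sampled cells keep the paternal X active. Your known cross is what lets you name the parent.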